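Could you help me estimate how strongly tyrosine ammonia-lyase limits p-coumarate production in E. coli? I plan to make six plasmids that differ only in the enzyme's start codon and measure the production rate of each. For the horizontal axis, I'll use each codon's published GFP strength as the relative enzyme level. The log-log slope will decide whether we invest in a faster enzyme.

Your slope depends on that horizontal axis, so fill it with measured lyase abundance. Start strengths relative to ATG aren't constant across E. coli plasmid reporters. Canonical ones can differ about twofold with matching upstream regions and roughly tenfold otherwise, and noncanonical ones change rank. Borrowed values could distort the slope or put your points in the wrong order.

Check the ten or so codons on both sides of the start for in-frame ATG, GTG or TTG. Make five of your plasmids the ATG, TTG, GTG, CAA and TAA versions. For three sequence-checked clones apiece, measure lyase protein and production rate in the same cultures at one growth phase. Sizeable expression from CAA or TAA raises the possibility of another start.

If this gives too narrow a spread, randomize the lyase start codon, screen for additional levels, and quantify their protein too. Then plot log rate against log measured enzyme, omitting clones below detection, and base the investment on the slope near your current production level.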